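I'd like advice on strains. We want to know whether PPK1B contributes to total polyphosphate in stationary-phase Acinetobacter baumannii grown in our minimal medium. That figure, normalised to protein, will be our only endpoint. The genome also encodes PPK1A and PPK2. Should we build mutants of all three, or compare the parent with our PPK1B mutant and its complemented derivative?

Removing just one of several enzymes with a common product can mislead, because a small contributor may control a trait that survives the knockout. Here, PPK1B loss can lower polyphosphate yet spare biofilm, while PPK1A loss does the opposite. The cause is unknown and other labs' results are mixed, so check that before making any claim about biofilm.

That error, though, requires an inference from one copy to the family's role in a trait. You are asking about one named copy and the pool itself. Whatever PPK1A does for biofilm cannot change that answer.

Use the three strains you have. Harvest them at the same growth stage, and if polyphosphate falls in the mutant and recovers with complementation, report that PPK1B contributes to it.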